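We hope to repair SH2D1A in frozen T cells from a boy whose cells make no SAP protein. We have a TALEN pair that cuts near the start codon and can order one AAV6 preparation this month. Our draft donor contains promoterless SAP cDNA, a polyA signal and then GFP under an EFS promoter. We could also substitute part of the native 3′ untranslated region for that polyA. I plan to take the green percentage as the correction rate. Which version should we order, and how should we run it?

Order a different donor. In SAP-deficient patient T cells, both of your versions turn about half the cells green without restoring SAP, so your count would report a repair that had failed. The EFS promoter might suppress the native promoter, although that explanation is unproven.

1. Between 850 bp homology arms, place codon-optimised SAP cDNA without its stop codon, then P2A, GFP, the WPRE expression element and an SV40 polyA. Include no internal promoter. P2A makes one transcript yield both proteins.
2. Deliver this by AAV6 with your TALEN pair. In SAP-deficient patient T cells, this restores normal SAP levels in nearly half the cells, and the green fraction matches the SAP-positive fraction.
3. Include patient cells given donor alone, unedited patient cells and healthy T cells. These show the signal from unintegrated donor, the staining background and the normal SAP level.
4. After about five days, stain for intracellular SAP and read it together with GFP by flow cytometry.
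5. Accept the green count when the two fractions match, depend on the TALEN and show healthy SAP levels per cell.
6. If fluorescence is similar without the TALEN, measure again later. If it requires the TALEN but SAP is low, sort the green cells and quantify integration by digital PCR, with one primer outside the homology arm and one inside the cDNA. Fix the targeting if correct junctions are rare.
7. Stain for SAP again if you later remove P2A-GFP for clinical use.

*"We only get one order. Can we count on this working in his cells?"*

I can't promise his exact percentage, but this design does restore SAP at this gene, in this cell type, with this kind of nuclease and delivery. That holds whatever makes the EFS versions fail, and the day-five stain will give you his own figure. Order the P2A donor.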